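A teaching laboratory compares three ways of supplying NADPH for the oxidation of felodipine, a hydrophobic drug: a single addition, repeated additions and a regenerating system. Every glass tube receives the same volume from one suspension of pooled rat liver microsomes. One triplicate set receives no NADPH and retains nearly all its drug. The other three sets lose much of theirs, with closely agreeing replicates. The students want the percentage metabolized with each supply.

**Question 1. When would subtracting one control from several incubations give a false answer?**

It would do so if the incubations differed in how much drug they lost without metabolism. Different microsome preparations can differ in this respect by tens of percentage points, despite identical glassware and protein concentration. A control taken from one can then account for all the apparent turnover in another.

**Question 2. Does that concern apply to this class?**

It does not, because every tube was filled from one suspension. The cofactor supply varies, but the tubes lacking NADPH contain the very preparation being tested. They also show little background loss, while the drop with NADPH is large and reproducible. One control set serves all three treatments.

**Question 3. How should the students calculate their results?**

They should make the usual subtraction for each supply: 100 × (felodipine left without NADPH − felodipine left with that supply) / starting felodipine. They can report each value as NADPH-dependent depletion over the incubation, together with its replicate scatter.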